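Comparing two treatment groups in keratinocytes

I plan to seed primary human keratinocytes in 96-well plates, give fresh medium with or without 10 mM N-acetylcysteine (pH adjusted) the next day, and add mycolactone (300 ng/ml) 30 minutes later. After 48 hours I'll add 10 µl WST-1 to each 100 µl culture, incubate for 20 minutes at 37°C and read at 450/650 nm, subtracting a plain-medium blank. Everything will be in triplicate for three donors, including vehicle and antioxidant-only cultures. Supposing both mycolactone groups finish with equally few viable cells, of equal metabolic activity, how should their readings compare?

The N-acetylcysteine is still in the wells when the WST-1 goes in. It is a thiol reductant, and it can convert the tetrazolium to coloured formazan without any cells, helped by the reagent's electron mediator. Some will oxidise over 48 hours, but you start at 10 mM, and a visible signal needs only tens of micromolar formazan, roughly. Even a small remaining fraction could matter, particularly against the weak signal from a few surviving cells. Only one mycolactone group contains it, and a plain-medium blank will not subtract it.

The N-acetylcysteine plus mycolactone wells should therefore read higher despite equal viability, which would look like protection. The size of the gap depends on how much thiol remains. Your antioxidant-only cultures may hint at this, but they mix the chemical signal with effects on the cells.

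Wash all wells gently and add fresh, antioxidant-free medium before the WST-1. Include cell-free N-acetylcysteine wells carried through the same 48 hours, and confirm any protection with ATP measurements or live-cell counts.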